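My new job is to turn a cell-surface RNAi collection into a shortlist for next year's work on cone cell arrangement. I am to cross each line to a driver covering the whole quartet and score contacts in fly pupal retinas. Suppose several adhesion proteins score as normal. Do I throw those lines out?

That rule would lose Hibris. Quartet-wide knockdown barely affects the exchange, whereas knockdown in just the cells breaking contact stalls a fair share of clusters.

So my adhesion negatives need retesting in marked clones. I'll tally clusters separately by affected pair (breaking contact, making contact or surrounding pigment cells) and by one versus both members. Once wild-type clusters alongside are done, I'll compare each mixed group's defective fraction against clusters with all six cells depleted. An excess earns a shortlist place. Until then, I'm keeping those lines.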